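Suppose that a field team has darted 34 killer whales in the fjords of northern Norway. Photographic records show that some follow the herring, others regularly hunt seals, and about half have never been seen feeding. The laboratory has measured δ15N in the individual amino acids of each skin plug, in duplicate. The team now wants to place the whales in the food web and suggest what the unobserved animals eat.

A hasty calculation would put these predators near trophic position (TP) 2, alongside grazing plankton. The standard equation assumes that the glutamic acid–phenylalanine gap widens by 7.6‰ per level, and in killer whales it widens much less.

Proline gives more plausible values in Norwegian killer whale skin. After dropping peaks too small to replicate, calculate **TP = 1 + (Pro − Phe − 3.1)/4.5** from the proline and phenylalanine δ15N values.

Begin with the whales of known diet, which should lie one level above the diet-weighted mean of their prey. If they miss badly, set the estimates aside. Every new species and tissue needs this test, because laboratories report mixed results and the formula can misrank species. Uncertainty is about 1.5 levels at TP 4. Much of that error is shared within one population and tissue, so confine comparisons there.

Occasional seal meals may escape both TP and threonine. To look for them, cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values by Euclidean distance and complete linkage, then label the clusters provisionally from the known feeders.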